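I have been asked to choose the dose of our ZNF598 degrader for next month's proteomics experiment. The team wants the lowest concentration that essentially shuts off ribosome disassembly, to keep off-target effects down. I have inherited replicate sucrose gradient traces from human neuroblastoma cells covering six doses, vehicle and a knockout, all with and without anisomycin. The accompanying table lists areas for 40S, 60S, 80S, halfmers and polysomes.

The halfmer column catches my eye, because these cells saw anisomycin, which generates halfmers even when ZNF598 is deleted. If I wait for those to disappear, I will keep raising the dose after disassembly is already blocked, and fill the proteomics with off-target effects. I will keep that column out of the decision.

I need the dose at which the shift from polysomes into 60S and 80S shrinks to the knockout's level. I will convert those three areas to fractions of total ribosomal absorbance and take Δ as stressed minus unstressed. Each then gives 100 × (Δvehicle − Δdose)/(Δvehicle − Δknockout). After averaging the ones with convincing control separation, I will pick the lowest dose on a plateau near 100%, judging uncertainty across biological replicates.

I must also rule out reduced ribosome loading in that dose's unstressed traces, and ask for degrader-treated knockout cells, which should show no further effect. The score is unvalidated for acute degradation, so I want all three measurements to agree and a blot confirming depletion before we commit.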